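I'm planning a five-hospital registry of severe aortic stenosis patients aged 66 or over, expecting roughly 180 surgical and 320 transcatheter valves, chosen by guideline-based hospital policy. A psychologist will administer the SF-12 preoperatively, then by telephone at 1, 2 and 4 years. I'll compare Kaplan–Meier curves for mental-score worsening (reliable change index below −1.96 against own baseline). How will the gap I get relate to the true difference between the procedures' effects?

Your gap will mix the procedures' effects with differences between their patients, probably making transcatheter valves look worse than they are.

Guidelines steer older, frailer, sicker patients towards transcatheter treatment. Those patients are more prone to later illness, dependence and mental decline whichever valve they receive. Using their own baselines accounts for starting scores but leaves these different trajectories intact, and the bias could exceed or reverse a modest true effect. Kaplan–Meier also censors deaths, which will remove more of the sickest transcatheter patients and may hide some decline.

Compare patients eligible for either procedure, adjust for age, frailty, comorbidity and baseline score, treat death as a competing event, and report an association.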